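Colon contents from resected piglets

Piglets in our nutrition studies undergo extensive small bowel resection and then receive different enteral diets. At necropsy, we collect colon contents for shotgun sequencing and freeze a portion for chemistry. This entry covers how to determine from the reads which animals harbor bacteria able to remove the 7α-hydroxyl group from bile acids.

1. Anchor the decision on baiE. In human short bowel stool, the whole set of baiA, baiB, baiCD, baiF and baiH can be present with next to no secondary bile acids. A gene tally could mislead in piglets too.
2. Assemble a wide Bai database with decoy homologs. Include Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8, Eubacterium sp. c-25 and any complete porcine operons available. Unrepresented carriers look negative, while merely dropping the cutoff invites baiE-like sequences from outside full operons.
3. Use 80% identity over 30 residues initially, demand two independent fragments, and view every gene per animal. This exposes genes that persist without their partners.
4. Accept animals having baiE and either baiG or baiI, after confirming the widespread five. Animals missing baiE, baiG and baiI are negative, although low depth can hide short genes.
5. Treat mixed patterns as uncertain and examine the alignments. Use baiE as the tiebreaker, since certain producers lack baiG or baiI.
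6. Measure products such as lithocholic acid in several frozen portions. The markers come from sparse human evidence and may behave differently in pigs.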